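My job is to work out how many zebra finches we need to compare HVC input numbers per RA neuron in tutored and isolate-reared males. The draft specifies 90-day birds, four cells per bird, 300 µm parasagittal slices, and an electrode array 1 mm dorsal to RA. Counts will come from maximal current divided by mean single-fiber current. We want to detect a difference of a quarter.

Before choosing a variance, I should think about what generates it. An input gets counted only if a long stretch of its axon happens to lie within the slice. Whenever a bundle and a section are misaligned, the count reflects the alignment as well as the biology, and replication won't remove that bias.

I had pictured this tract as parasagittal because HVC and RA are similarly placed from the midline. But two endpoints don't define the path. Flat slices reportedly keep fewer inputs, probably by cutting through them, so a real gap between our groups could shrink to very few fibers. I'd be budgeting birds to measure a depleted pathway precisely.

The first animals must therefore go to testing an oblique cut, which can save those connections. From each, I'll slice one hemisphere flat and the other on a 26° incline, medial face glued, dorsal side downhill. Support for that exact angle is slight. I'm looking for greater maximal currents with unchanged single-fiber currents, and failing that, I'll recheck the orientation and try neighboring angles. Once the plane is fixed for both groups, I'll calculate the sample size from the between-bird variance in that plane.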